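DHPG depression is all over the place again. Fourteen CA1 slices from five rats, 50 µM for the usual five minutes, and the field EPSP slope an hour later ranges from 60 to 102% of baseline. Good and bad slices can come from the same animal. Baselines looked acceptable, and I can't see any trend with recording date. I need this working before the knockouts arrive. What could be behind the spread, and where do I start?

My first suspect is uneven DHPG exposure. Five minutes at 50 µM is a fairly marginal induction, particularly with the racemate, of which only half is the active S form. Small differences in flow, bath volume or slice position can then decide whether depression lasts. Variation within animals, with no trend by date, argues against the rats or a steadily deteriorating stock.

Start with the fourteen recordings you have. Plot the acute depression during and just after DHPG against the depression at an hour. If the failures also had small or late acute responses, suspect delivery. If all dropped similarly and only some stayed down, look at the slices. Plot the outcome against time since cutting too, and check the fiber volley, since a falling volley can make rundown look like excellent LTD.

For delivery, time the bath exchange with dye, fix the flow at 2 to 3 mL/min and keep the fluid level constant. Then use 100 µM RS-DHPG or 50 µM S-DHPG for ten minutes. DHPG oxidizes, so dilute a frozen single-use aliquot immediately before each application. A reservoir left bubbling all afternoon could itself explain good and bad slices from one rat.

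Slice condition comes next. Allow at least two hours of recovery, hold the bath steady at 30 to 32 °C, use a consistent dorsoventral level and remove CA3 to limit bursting. Stimulate at about half maximum and require twenty to thirty minutes of baseline with under 5% drift, because an innocent-looking trend adds up over an hour.

Try that on six to eight slices from two or three rats of matched age. Some scatter will remain, but complete failures should become uncommon. If they persist, try paired-pulse low-frequency stimulation in 50 µM D-AP5, using 900 pairs at 1 Hz with a 50 ms interval. Before the knockouts arrive, confirm your final protocol in wild types of the same species, background and age.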